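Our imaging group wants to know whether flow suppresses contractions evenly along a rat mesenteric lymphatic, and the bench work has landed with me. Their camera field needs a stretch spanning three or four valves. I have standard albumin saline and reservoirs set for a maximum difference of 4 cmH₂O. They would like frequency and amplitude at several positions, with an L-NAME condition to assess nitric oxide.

Most people would cannulate, impose the gradient and wait for slowing. I would probably see none, because healthy segments this long rarely respond in standard perfusate. Their resistance likely limits shear and therefore nitric oxide release.

Since I cannot shorten them, I will fill tubing, pipettes and lumen with 0.5% albumin saline plus 1 mM L-arginine, which lets most respond. After 45–60 minutes at 3 cmH₂O and 37°C, I will record two minutes each at inlet/outlet settings of 3/3, 4/2 and 5/1, then require 75% amplitude recovery within ten minutes at 3/3. The maps will be described as arginine-enhanced.

The L-NAME condition belongs in different vessels without arginine, because the supplement often defeats 100 µM blocker, while 1 mM blocker weakens pumping by itself. Unsupplemented long vessels offer little response to abolish, so I will compare two-valve segments before and after 100 µM bath L-NAME for 20–30 minutes.

This approach has only modest evidence behind it. I will try a few vessels with and without arginine before booking the camera.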